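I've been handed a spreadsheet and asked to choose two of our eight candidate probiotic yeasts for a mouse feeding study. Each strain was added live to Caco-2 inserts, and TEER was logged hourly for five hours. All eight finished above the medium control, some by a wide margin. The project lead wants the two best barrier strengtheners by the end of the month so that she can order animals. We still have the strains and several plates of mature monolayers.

I could sort by TEER gain, but what would I be ranking? Live yeast raise resistance nonspecifically for around six hours, possibly just by piling up on the cells. All these readings fall inside that window, so my winner could even be opening junctions. No established correction will rescue the spreadsheet.

I need to choose on tracer flux. I'll qualify fresh inserts by TEER, then add each strain at low and high doses with 1 mg/mL apical Lucifer Yellow, alongside medium controls and ordinary baker's yeast. I'll read basal fluorescence (425 nm excitation, 540 nm emission) at zero and hourly for seven hours or more, letting a pilot set the endpoint because dye builds up slowly.

My score will be 100 × the treated fluorescence gain divided by the control gain. Strains reliably below 100 make the shortlist, and those reliably above are causing leakage. I'll check the finalists for cell death, ZO-1 and occludin. Some may truly tighten, but if none does, I'll say so before anyone orders mice.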